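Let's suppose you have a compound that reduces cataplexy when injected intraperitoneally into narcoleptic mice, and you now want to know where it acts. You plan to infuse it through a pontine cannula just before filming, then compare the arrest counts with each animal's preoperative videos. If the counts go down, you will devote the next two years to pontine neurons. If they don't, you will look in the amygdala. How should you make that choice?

Find out first how often your implanted mice have arrests after vehicle alone. Take four to six dependable animals and record them before the operation, after healing, and after a vehicle infusion, twice each if you can.

Here is why your two years depend on it. Arrests survive a saline injection into the abdomen, but they can all but disappear with pontine cannulation and a recent vehicle infusion. We don't know why. So against the old videos, a compound that does nothing in the pons could look wonderful, and you would pursue the wrong neurons.

Now, would simply adding a vehicle control settle it? Only if that control leaves something to suppress. Compare almost zero with almost zero, and you might abandon the pons when it was the right place all along.

If your pilot shows plenty of arrests, consistently, use that rate to size a randomized comparison of compound and vehicle in the same mice. If it shows hardly any, conclude that this experiment cannot locate the suppressive action, and keep both regions under consideration.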